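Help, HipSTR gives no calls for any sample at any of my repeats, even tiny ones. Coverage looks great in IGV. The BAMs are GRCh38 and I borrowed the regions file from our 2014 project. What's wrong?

The regions file is almost certainly the problem. A 2014 project probably used GRCh37/hg19, so its coordinates point to the wrong places in your GRCh38 BAMs. Download the prebuilt hg38 regions file from the HipSTR references repository, extract your loci, and rerun with the same FASTA used for alignment.

To confirm, paste a few of the old coordinates into IGV with GRCh38 loaded and look at the reference sequence. If the repeat isn't there, you have your answer. Searching by gene name would hide the mismatch, and genome coverage looks good almost anywhere.

If the coordinates are right, or the new file also fails, check these in order:

1. Chromosome names may differ, such as "1" versus "chr1". Compare the regions file, the FASTA index and the output of samtools view -H, and make them match.
2. The old file may have the wrong layout. HipSTR expects tab-separated chromosome, start, end, motif length and reference copy number, with an optional name. Starts are 1-based, unlike standard BED.
3. You may have too few reads for the default minimum of 100 per locus across all samples. For a small batch, try --min-reads 15 and --def-stutter-model, since there won't be enough data to learn stutter well.
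4. Reads may be getting filtered out. Amplicon data need --no-rmdup because they look like PCR duplicates, and single-end data need --use-unpaired.
5. Read groups may be missing sample or library tags. Add them, or supply --bam-samps and --bam-libs.

Test on five or ten short repeats with --log set, and read the log before launching everything. It reports why loci were skipped and how many reads were filtered, which quickly separates these causes.

For custom loci absent from the prebuilt file, use UCSC liftOver and check the repeat boundaries and copy numbers afterwards. If only the long repeats remain uncalled, try ExpansionHunter, because HipSTR needs reads that span the whole repeat.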